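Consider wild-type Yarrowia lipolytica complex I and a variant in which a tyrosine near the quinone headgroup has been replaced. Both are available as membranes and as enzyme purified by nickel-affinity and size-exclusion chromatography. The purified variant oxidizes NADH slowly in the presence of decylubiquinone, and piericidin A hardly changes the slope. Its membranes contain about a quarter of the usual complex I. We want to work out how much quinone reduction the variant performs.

The absorbance slope sums every route of donor oxidation:

v(NADH) = C + N + B.

Here C is quinone-site turnover by complex I, B is background, and N comes from the alternative dehydrogenase NDH2, which can persist through both columns. Piericidin leaves a fraction f of C but spares NDH2:

v(NADH, inhibited) = fC + N + B.

An inactive variant therefore gives N + B in both conditions and looks active and resistant. Subtraction yields (1 − f)C, which is near zero for both dead and fully resistant enzymes. Nor can N be borrowed from wild type, because it varies between preparations.

The solution is to eliminate N experimentally. NDH2 essentially does not oxidize deamino-NADH (dNADH), so:

v(dNADH) ≈ C + B.

Inhibited wild type, with f near zero, then estimates B.

1. Prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C.
2. Add 0.5 µg/mL purified enzyme and 200 µM decylubiquinone, with and without 1 µM piericidin A.
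3. Start with 200 µM dNADH. Parallel NADH wells reveal N as extra piericidin-insensitive activity.
4. Fit the linear decline in A340 minus A380. In µmol/min/mg, v = |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme concentration in mg/mL).
5. Compare v with your measured B, which can be around 0.5 µmol/min/mg. A matching rate unaffected by piericidin is background. An inhibited rate clearly above B suggests resistance, which needs confirmation by titration.

Finally, dividing a membrane rate by relative content q gives C/q + B/q. With q = 0.25, even a dead variant shows 4B, so establish activity above the membrane baseline first. Report content separately using 100 µM dNADH and 500 µM acetylpyridine adenine dinucleotide, with piericidin and alamethicin, following A400 minus A450 (3.16 mM⁻¹ cm⁻¹).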